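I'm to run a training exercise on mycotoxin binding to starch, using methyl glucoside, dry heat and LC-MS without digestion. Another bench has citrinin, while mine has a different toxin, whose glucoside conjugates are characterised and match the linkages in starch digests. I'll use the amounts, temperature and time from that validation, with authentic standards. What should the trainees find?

We'll be letting a simple molecule speak for a polymer, which is risky when nobody has shown that the two react alike. With citrinin they don't: the glucoside consumes it without giving appreciable conjugates, and the cause is unknown.

But that finding is specific to citrinin. For my toxin, agreement with starch is already established under the conditions I'll be using. The trainees should find conjugate peaks matching the standards in mass and retention time, so I'll keep the methyl glucoside and follow the method as written.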